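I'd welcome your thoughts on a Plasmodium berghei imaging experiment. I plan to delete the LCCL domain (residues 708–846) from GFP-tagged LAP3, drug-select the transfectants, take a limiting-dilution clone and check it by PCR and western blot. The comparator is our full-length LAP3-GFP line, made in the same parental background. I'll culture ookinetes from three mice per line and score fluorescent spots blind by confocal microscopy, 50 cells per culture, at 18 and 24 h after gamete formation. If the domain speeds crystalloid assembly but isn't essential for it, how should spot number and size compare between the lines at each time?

Crystalloids form as small, scattered assemblies of vesicles come together, usually ending as one or two bodies in the mature ookinete. Slower assembly should therefore leave the same material divided among more, smaller spots for longer. Your two time points suit that prediction, since controls should be largely assembled by 18 h and the mutant then has another six hours to catch up.

One risk is that the deletion destabilises LAP3-GFP, making spots look small simply because they are dim. That would need a substantial drop in protein, which your western should show if you run it on ookinete material. Reduced abundance alone would also tend to give fewer detectable spots, whereas delayed merging gives more, so the two are distinguishable at fixed imaging settings.

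The other is that a single clone could develop slowly overall and mimic a specific assembly delay. It would have to lag by hours, which you would see as an excess of retorts at 18 h. With the same parental background and tag, I think that is unlikely, and noting each cell's shape as you score lets you compare like stages.

If your hypothesis is right, at 18 h the full-length line should mostly show one or two large, bright spots, while the deletion line should show more numerous, smaller ones, perhaps with some diffuse signal and fewer cells containing a finished crystalloid. By 24 h the control should have changed little, while the mutant's spots should have fallen in number and grown, approaching the same one or two large bodies. A small residual difference would still fit. The key evidence is a clear gap at 18 h that narrows or closes by 24 h. An undiminished gap would instead suggest a much longer delay or a requirement for the domain in completing assembly.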